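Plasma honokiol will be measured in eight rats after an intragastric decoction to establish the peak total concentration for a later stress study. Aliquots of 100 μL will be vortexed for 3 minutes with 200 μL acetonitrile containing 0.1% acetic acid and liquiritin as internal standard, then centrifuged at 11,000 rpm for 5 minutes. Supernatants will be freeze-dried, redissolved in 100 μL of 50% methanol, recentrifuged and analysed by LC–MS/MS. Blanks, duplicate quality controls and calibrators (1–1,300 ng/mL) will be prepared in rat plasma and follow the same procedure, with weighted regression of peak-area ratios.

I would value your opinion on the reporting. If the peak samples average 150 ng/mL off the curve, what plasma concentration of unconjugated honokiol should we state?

Two volumes of acetonitrile denature plasma proteins and release the small molecules bound to them. Honokiol is lipophilic and extensively protein bound, but it dissolves well in the resulting mixture of about two-thirds acetonitrile. The method therefore measures bound and unbound parent compound together. With no hydrolysis step, its glucuronides and sulfates are not counted.

Some honokiol could be carried down with the pellet, and the more polar liquiritin would not necessarily track that loss. To bias the result, however, recovery would have to differ between study samples and calibrators. Both are rat plasma processed identically, and honokiol binds reversibly whether it is spiked or absorbed. If recovery were, say, 80% in both, the calibration slope would already account for it. Concentration-dependent trapping is also unlikely, since 150 ng/mL is roughly 0.6 μM against several hundred micromolar albumin, and the calibrators bracket this level comfortably.

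No dilution factor is needed either, because the standards undergo the same precipitation, drying and reconstitution as the samples.

State a mean peak plasma concentration of 150 ng/mL unconjugated honokiol (about 0.56 μM), with the standard deviation across the eight rats and no recovery correction. Define “total” in the report as protein-bound plus unbound parent honokiol.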